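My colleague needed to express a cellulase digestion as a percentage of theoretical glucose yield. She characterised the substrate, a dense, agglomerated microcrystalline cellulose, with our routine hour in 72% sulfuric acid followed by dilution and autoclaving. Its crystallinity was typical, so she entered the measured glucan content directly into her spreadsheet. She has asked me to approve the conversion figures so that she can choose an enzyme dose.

The dense agglomerates stand out. They may resist an hour's swelling despite typical crystallinity, understating glucan and inflating every conversion. Before choosing a dose, she should ball-mill and dry an analytical portion and hold 5 mg in 50 µL of the acid for four hours at room temperature. Next come 1.45 mL of water and an hour at 121 °C. This duration is not widely validated, so she should compare one-hour tubes and check recovery against dry weight. If glucose climbs while xylose and mannose hold, her conversions need recalculating.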